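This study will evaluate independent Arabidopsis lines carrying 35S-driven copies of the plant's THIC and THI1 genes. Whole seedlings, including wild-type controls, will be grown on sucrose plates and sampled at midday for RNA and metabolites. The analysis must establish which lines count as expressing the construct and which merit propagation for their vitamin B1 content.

Expression status will be assigned by transgene-specific RT-qPCR, with wild type required to be negative. Total transcript will be reported alongside it but will exclude no line. In such seedlings, both totals can remain near control levels while free thiamin increases over tenfold, most plausibly through a compensating drop in native expression.

Because expression does not assure accumulation, free thiamin, thiamin monophosphate and thiamin pyrophosphate will each be quantified by LC-MS/MS. Lines expressing both transgenes will be ranked by the molar sum, and those with the greatest gain will be propagated.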